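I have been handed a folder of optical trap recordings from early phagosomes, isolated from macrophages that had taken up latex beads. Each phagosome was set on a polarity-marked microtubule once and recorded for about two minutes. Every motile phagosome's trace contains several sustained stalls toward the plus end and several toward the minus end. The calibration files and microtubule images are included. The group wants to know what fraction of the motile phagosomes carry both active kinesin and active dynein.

My first question is whether one placement can support the classification. It falls short when a cargo pulls only one way, since the opposing motor may be sitting out of reach or failing to engage in that orientation. In that case I would need to lift the cargo, let it tumble with the trap off, and test it again before calling anything absent.

Here, though, every motile phagosome already stalls in both directions. Both motors have shown themselves, and another orientation could not change that assignment. The existing recordings will do, and I can score them in the ordinary way.

1. I will match each trace to its microtubule image and confirm which sign of displacement points toward the plus end.

2. I will locate the trap centre from the unbound stretches and convert displacement to force using the recorded stiffness.

3. I will mark stalls with the same force and duration criteria throughout. Each must be a movement away from the centre that ends in a plateau clearly above the noise. The snap back after detachment does not count as movement by the opposing motor.

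4. I will make one row per phagosome, listing its plus-end and minus-end stalls, and enter "both" wherever there are clear examples of each.

5. I will divide the number marked "both" by the number of motile phagosomes and give both counts. Any immotile ones will be listed separately, since a lack of movement does not tell me what they carry.

With the traces as described, the answer is that all the motile phagosomes recorded carry both activities. I will state that I am attributing plus-end stalls to kinesin and minus-end stalls to dynein, and include a representative trace. There is no reason to book more time on the trap, so I can start on the table today.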